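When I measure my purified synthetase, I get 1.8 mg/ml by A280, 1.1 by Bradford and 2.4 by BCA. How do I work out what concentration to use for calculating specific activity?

Use the A280 value, provided it comes from your sequence's extinction coefficient and the spectrum is clean. That is usually good to 5 to 10%, whereas Bradford and BCA depend on how your protein responds relative to the standard, and twofold disagreements are common.

1. Spin the sample and scan from 240 to 350 nm against matched buffer. Absorbance at 320 to 350 nm suggests scattering, which inflates A280.

2. Check that A260/A280 is about 0.6. Much above 0.7 suggests nucleic acid or bound nucleotide, both common with synthetases. Clean it up by ion exchange or heparin and remeasure.

3. Confirm that the coefficient and molecular weight include any tag, and that the instrument isn't assuming an absorbance of 1 equals 1 mg/ml.

4. For a cross-check, desalt and repeat the BCA with standards in the same buffer. DTT, TCEP and mercaptoethanol all inflate it and could explain your 2.4.

If the first three checks pass, use 1.8 mg/ml. If the protein lacks tryptophan or carries an absorbing cofactor, get amino acid analysis once and use it to calibrate your routine assay.

Keep to one method across preps and state it with the specific activity. For kcat, an active-site titration is better where available, since it counts only working enzyme.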